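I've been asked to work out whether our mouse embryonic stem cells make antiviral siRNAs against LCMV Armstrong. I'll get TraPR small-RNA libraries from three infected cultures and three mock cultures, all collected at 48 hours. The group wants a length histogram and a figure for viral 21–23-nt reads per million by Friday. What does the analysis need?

In these libraries, 21-nt reads from segment termini fall inside the siRNA window, so one total may overstate siRNAs. I'll keep complete termini, allow soft-clipping, and flag terminal reads with a non-templated 5′ G (a trailing C in reverse-strand records), checking whether my reference already includes that base. Then I'll compare counts, length peaks and phasing with and without them in each culture. Whether they are breakdown fragments or Dicer products is unsettled, so I can't assume filtering is more accurate. If my conclusion changes, I'll present both counts. Otherwise, the ordinary count stands.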